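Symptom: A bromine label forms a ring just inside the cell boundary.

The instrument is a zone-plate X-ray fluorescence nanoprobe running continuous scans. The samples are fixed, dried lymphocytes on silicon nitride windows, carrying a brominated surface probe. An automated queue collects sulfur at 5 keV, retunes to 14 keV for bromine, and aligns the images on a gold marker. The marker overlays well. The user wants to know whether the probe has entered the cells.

Reverse the queue and repeat on unexposed cells, so that bromine is recorded first and sulfur last. Keep all 5 keV focusing and preview scans off those cells until their bromine maps are complete.

A low-energy scan can make a cell shrink even after fixation and drying. A surface probe imaged later then falls within the earlier boundary. Good marker alignment does not exclude this, since the marker follows the window and says nothing about cell shape. Do not report entry from the existing overlay alone.

For the repeat, take an optical image before any X-ray exposure and save complete spectra at 14 keV. Scan sulfur as fast as a distinct boundary allows, because contraction can still happen during that pass. After registration, compare the sulfur edge with a native signal, such as zinc, from the bromine pass. If the gap exceeds about one beam width, reduce the dose or use the native signal's boundary.

Findings vary among facilities. Confirm the diagnosis on your nanoprobe by mapping a spare cell at 14 keV before and after a 5 keV scan.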